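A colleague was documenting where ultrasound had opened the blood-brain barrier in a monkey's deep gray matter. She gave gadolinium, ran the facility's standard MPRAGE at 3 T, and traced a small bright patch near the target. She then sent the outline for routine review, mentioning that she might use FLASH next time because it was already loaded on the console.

Her outline may be incomplete, since MPRAGE's gray-white contrast can camouflage patchy enhancement. FLASH would calm the background but leave circulating gadolinium looking much like leaked gadolinium. She should instead trace on T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo, using a TR near 700 ms and a TE near 6.4 ms. It adds the missing ingredient, which is suppression of moving blood. Because reports from elsewhere disagree, she should first run it and gradient echo in the same sessions, alternating their order, and look for darker vessels and clearer foci.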